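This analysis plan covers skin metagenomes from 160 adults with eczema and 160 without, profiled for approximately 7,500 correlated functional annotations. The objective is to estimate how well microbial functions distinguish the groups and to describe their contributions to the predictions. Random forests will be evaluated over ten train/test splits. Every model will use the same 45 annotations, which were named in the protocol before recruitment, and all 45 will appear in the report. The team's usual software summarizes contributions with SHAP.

The choice of importance metric would need special attention if annotations had to clear a knee cutoff in every split to be reported. In that design, unstable ranks can empty the consensus despite good accuracy, and successive pruning can remove useful annotations. Averaging Gini over about 20 forests may then reproduce better than SHAP, although the evidence is inconsistent and should be checked through selection frequencies on shared splits. Here the protocol fixes all 45 annotations, so importance scores decide nothing about inclusion. The usual SHAP analysis will be used.

For each split, we will tune and fit the forest on training participants only, then calculate AUC and SHAP values on test participants. We will report the median and range of AUC. For each annotation, we will calculate the mean absolute SHAP value within each split and present its average and range across splits. Correlated annotations will be interpreted together because they can share credit. Contributions will be discussed only if the classifier performs adequately, and will not be treated as causal effects.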